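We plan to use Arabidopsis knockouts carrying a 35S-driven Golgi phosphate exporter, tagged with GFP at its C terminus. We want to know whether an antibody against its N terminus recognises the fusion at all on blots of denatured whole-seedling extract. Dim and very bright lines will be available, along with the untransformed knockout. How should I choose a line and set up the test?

You might fear that GFP will hide the antibody's target, but it is at the opposite end of an unfolded protein.

What catches my eye is the raised abundance, which can distort conclusions about what a protein normally does. A weakened mouse transcription factor, for example, can look more capable than it is when extra accumulates. Your exporter in excess can drive phosphate loss as high as the knockout's, probably because some reaches the plasma membrane.

That may well happen in your bright seedlings, but it misleads only when the answer depends on location or transport. A denatured total extract pools every membrane, and you are asking only about recognition.

Take the brightest line and run it beside the knockout at equal loading. Probe duplicate blots with your antibody and anti-GFP. A matching band, absent from the knockout, answers your question.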